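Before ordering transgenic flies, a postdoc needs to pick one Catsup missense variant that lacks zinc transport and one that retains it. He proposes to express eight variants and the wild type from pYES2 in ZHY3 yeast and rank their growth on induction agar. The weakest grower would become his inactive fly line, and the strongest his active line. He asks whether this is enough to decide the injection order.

This ranking could reverse the two fly lines. Active Catsup moves organellar zinc into the cytosol, where the excess inhibits growth even though ZHY3 takes up zinc poorly. His weakest grower may therefore transport well, while his strongest may be inactive or simply unexpressed.

The choice should rest on how each strain responds to zinc removal and addition. He should spot tenfold series on unsupplemented galactose/raffinose agar, on the same agar with 20 µM TPEN, and on the same agar with 3 mM ZnCl₂. Every plate needs wild type and empty vector, and the set should grow at 30 °C with an uninduced dextrose plate.

TPEN, a chelator that enters cells, restores growth with wild-type Catsup. Each variant must be judged against its own untreated spots, because suppressing the vector strain also makes strains look more alike. Rescue combined with selective zinc sensitivity is consistent with transport into the cytosol. Adding zinc back to TPEN plates checks that zinc is the relevant metal.

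He should order a variant with that pattern as his active candidate, and a comparably expressed variant that behaves like empty vector as his inactive candidate.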